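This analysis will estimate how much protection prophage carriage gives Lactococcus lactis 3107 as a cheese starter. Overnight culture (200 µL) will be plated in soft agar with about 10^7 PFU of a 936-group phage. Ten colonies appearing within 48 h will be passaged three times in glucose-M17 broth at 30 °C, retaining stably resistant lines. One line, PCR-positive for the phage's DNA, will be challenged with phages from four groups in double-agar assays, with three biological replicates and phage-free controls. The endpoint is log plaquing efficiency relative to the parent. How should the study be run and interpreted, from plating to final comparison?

Let's start with what a plaque needs: the phage must adsorb, inject, replicate and spread. A block anywhere lowers plaquing efficiency, so we can credit a prophage only if one is present and the host is otherwise unchanged. But 936-group phages are strictly lytic, with no machinery for integration or lysogenic repression.

So what would survive? We are plating roughly 10^8 cells or more, enough to include spontaneous resistant mutants, typically altered in the cell wall polysaccharide these phages use as a receptor. Those mutants would remain resistant through passage and could also resist other phage groups that use the same polysaccharide. With no new prophage at all, we could see several logs of apparently broad protection.

Does the PCR rescue us? It responds to phage DNA wherever that DNA sits. Our colonies come from agar full of lysate, and broth passage only dilutes the carried-over phage. Any sensitive cells remaining can replenish it, giving a persistent carrier culture. Replicate assays on that one line would simply reproduce the misattribution.

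As planned, then, we would most likely measure the resistance of a receptor mutant with accompanying phage, and learn nothing about prophage protection. We should instead plate with a temperate P335-group phage that infects 3107, such as TP901-1 or LC3, and streak survivors through about three rounds of single colonies. We then confirm integration by PCR across both host-phage junctions, check mitomycin C induction and normal adsorption, and sequence to exclude resistance mutations. We challenge at least three independent lysogens alongside the parent, ideally with a cured derivative, and calculate log10 of the titre on each lysogen divided by the titre on the parent, reporting detection limits where no plaques appear. Protection shared by the lysogens and lost on curing can be credited to the added prophage, with immunity to closely related phages reported separately.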